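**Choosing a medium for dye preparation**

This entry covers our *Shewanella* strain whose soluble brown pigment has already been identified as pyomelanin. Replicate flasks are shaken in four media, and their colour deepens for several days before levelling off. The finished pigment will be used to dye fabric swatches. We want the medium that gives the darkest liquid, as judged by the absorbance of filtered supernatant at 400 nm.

Pyomelanin accumulates, whereas its precursor, homogentisate, can disappear while darkening continues. Sampling at first colour matters when that precursor is being measured. Here the measurement is of finished pigment, so the usual late harvest is right.

1. Wait until absorbance levels off in each medium, because earlier readings would understate the final colour.
2. Centrifuge and filter the samples, because cells scatter light.
3. Read at 400 nm against matching uninoculated medium to remove background colour, diluting if necessary.
4. Correct for dilution and choose the medium with the highest mean.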